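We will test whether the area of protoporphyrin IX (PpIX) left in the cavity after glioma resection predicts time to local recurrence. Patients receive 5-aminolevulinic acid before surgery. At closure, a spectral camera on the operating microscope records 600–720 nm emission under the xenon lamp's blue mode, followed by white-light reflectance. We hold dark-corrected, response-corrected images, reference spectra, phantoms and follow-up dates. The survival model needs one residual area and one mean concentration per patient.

The blue light here comes from a filtered white lamp. Some red light passes the filter and reflects off the cavity, adding a background that climbs with wavelength and survives both corrections. It can outweigh the falling autofluorescence. A baseline restricted to falling would probably understate faint PpIX, shrinking the areas that enter our survival model. We will therefore proceed as follows, blind to outcome.

1. We will fit each pixel as F(λ) = a·PpIX(λ) + Σcₖ·Pₖ(λ) + b₀ + b₁(λ − 660)/60, where Pₖ are photoproduct spectra. Only a and cₖ will be held nonnegative. **The slope b₁ may be positive or negative**, and b₀ is free.

2. We will inspect residuals from blank phantoms, normal brain and glints, adding curvature or a measured leakage spectrum only for persistent structure. Because the constraint's bias is inferred, we will size it by adding known signals to blanks and fitting both ways.

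3. We will compute the covariance s²(AᵀA)⁻¹ from residual variance s² and design matrix A. The 99.99% half-width h is about 3.9 standard errors of a. Overlay opacity will be max(0, 1 − h/a), or zero when a is zero, and residual area will count pixels with a > h. A fixed concentration cutoff would ignore how strongly blood worsens detection.

4. For concentration, we will divide fluorescence by Rx·Rm^p, using calibrated reflectances at 465–485 and 625–645 nm. Phantoms spanning realistic absorption and scattering will set p, the correction limits and the scale. Values below about 1% blood will be flagged as unreliable.

5. We will validate against a contact probe and dilutions with matched blanks, requiring contrast-to-noise above three.

Only then will we model recurrence. Experience with this fit is limited, and its accuracy against histology is unestablished, so we will report detectable PpIX area without calling it residual tumor.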